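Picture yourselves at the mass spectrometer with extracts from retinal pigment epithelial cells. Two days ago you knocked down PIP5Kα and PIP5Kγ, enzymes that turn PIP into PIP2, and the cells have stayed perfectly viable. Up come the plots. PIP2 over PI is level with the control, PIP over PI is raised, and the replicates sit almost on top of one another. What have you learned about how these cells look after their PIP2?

You cannot tell yet. Imagine a cell with 1,000 units of PI and ten each of PIP and PIP2. Now cut PI to 800 and PIP2 to eight. PIP2 is still one percent of PI, and PIP, which never moved, has become 1.25 percent. It looks just like compensation.

This knockdown really can lower PI, though we don't know why or in how many cell types. So look at PI first, divided only by its internal standard, in cultures seeded alike in the same experiment. Count cells too. Does the confidence interval exclude a drop that would change your story? Then keep your precise ratio.

If it doesn't, express each standard-corrected lipid per cell or per unit protein, and expect more noise. The replicates you need per group are about sixteen times the square of this fraction: the controls' coefficient of variation over the change you seek. When noise equals the change, that is sixteen dishes each.

If you can't resolve it, say "undetermined". Then inhibit the PIP5Ks for half an hour across several doses, confirm with a second compound, and check PI again.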